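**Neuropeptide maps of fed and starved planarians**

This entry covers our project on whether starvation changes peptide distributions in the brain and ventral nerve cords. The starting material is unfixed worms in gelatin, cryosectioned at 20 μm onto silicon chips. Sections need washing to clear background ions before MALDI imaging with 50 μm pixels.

1. Book the critical point dryer and photograph the sections. Nitrogen or desiccator drying can crack washed worms enough to disrupt these maps, probably through capillary forces.
2. Wash for 10 s in ice-cold 150 mM ammonium acetate, followed by 30 s in pure isopropanol, to clear the background.
3. **Immediately immerse the wet chip in the dryer's isopropanol, about 10 ml.** Later steps cannot repair a section that dries here.
4. Introduce bone-dry liquid CO₂ for 90 s at low flow and 30 s at normal flow. Purge for 4 min, or longer if needed, to displace the alcohol.
5. Maintain over 1200 psi and 31 °C for 4 min. Supercritical CO₂ has no liquid surface to pull on tissue.
6. Lower the pressure gradually to 550 psi before venting, with the chamber warm to prevent condensation.
7. Photograph again, then apply matrix as usual. The benefit has not been quantified, and tissue loss remains possible.
8. Confirm that familiar neuropeptides lie over the ganglia, because intact tissue alone does not prove that peptides stayed put.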